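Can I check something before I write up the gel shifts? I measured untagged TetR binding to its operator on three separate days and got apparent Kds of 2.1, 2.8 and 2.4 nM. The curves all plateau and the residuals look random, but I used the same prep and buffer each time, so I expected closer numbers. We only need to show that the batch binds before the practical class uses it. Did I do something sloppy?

No, that's good agreement. Your values average 2.4 nM with a standard deviation of about 0.35 nM, or 14%, and gel shifts can easily differ twofold between days. Even with the same prep and buffer, small differences in dilution, gel running and band quantification produce this much scatter. The plateaus and random residuals support the fits, so there's nothing to repeat.

Write it up as an apparent Kd of 2.4 ± 0.4 nM (mean ± SD, three experiments on one preparation), with a representative gel, the probe concentration and the binding conditions. Then freeze the batch in single-use aliquots for the class, and note a concentration that gave a complete shift for their positive control.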